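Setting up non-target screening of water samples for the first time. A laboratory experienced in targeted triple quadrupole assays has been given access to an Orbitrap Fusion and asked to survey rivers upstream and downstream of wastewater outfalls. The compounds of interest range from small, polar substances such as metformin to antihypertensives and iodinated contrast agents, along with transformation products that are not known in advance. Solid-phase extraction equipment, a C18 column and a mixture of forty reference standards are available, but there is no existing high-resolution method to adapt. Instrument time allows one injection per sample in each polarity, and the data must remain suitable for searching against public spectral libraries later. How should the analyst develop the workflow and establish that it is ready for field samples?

The analyst should build a full-scan method with data-dependent MS2, run each polarity separately, and test it by processing the forty standards as unknowns. DDA gives cleaner library spectra than DIA.

1. Establish retention first. Try a 20 to 25 minute gradient from 2 to 98% methanol with 0.1% formic acid. Metformin will elute near the void, so reliable coverage of such compounds may require a mixed-mode column.

2. Enrich broadly. Extract about 500 mL to 1 mL using HLB layered with weak anion and cation exchangers, since HLB alone recovers metformin and some contrast agents poorly. Vacuum evaporation or large-volume direct injection is better if polar losses persist.

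3. Scan m/z 100 to 1000 at 120,000 resolution. Acquire Orbitrap MS2 at 15,000, with a 1.5 m/z isolation window, stepped HCD at 20, 40 and 60%, a one-second cycle and about six seconds of dynamic exclusion. On a Fusion, HCD fragments above roughly five times the first mass can be poorly detected, weakening library matches. This may not hold everywhere, so compare starts of m/z 50, 85 and 150 on light and heavy standards. If heavy fragments recover at higher starts, branch the method by precursor mass, using 50 below m/z 250 (keeping metformin's 60 and 71), 85 up to 600, and about 150 for heavier compounds such as contrast agents.

4. Make each injection count. Exclude persistent background ions and prioritise suspects, including predicted transformation products, while still allowing unknowns to trigger.

5. Build in controls. Add labelled standards before extraction, include field and procedural blanks, randomise the order and reserve time for a pooled QC every eight to ten samples.

6. Run a blind trial. Spike upstream and downstream water in triplicate at 10, 100 and 1000 ng/L, alongside unspiked controls. Process with MZmine or MS-DIAL and search MassBank, tracing each miss to extraction, ionisation, triggering or software.

Reasonable readiness criteria are mass error below 5 ppm, retention drift within 0.1 minute, QC area variation below 30%, and correct library matches for about 80% of standards at 100 ng/L. Documented misses define the method's blind spots.

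Finally, pilot one outfall and compare internal standard responses, because stronger suppression downstream can hide real increases. Keep raw files with mzML copies, and report library matches as probable until confirmed with standards.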